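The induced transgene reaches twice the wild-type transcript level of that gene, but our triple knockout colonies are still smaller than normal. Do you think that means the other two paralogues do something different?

Not on that evidence alone. Twice the wild-type level of one gene may still be well below the normal output of all three. If it usually supplies a fifth of the family's transcripts, you have restored only 40% of the total.

I'd consider these explanations, in this order:

1. The total dose is too low. Estimate each paralogue's share from existing wild-type RNA-seq or qPCR with standard curves, then run an inducer series. If colony size is still rising at your highest expression, you need more induction or a stronger line. With estradiol induction in moss, some lines level off near 1 nM while others keep rising, so include twofold steps below 1 nM and a 1 µM plate, and titrate between them if 1 µM adds expression or growth. If expression plateaus below the family total, try a stronger line.
2. Expression is in the wrong cells or comes too late. A bulk measurement can hide poorly expressing growing cells, and an early lag leaves colonies smaller for weeks. Pre-induce the starting tissue, refresh the medium weekly, and compare growth rates from equal inocula.
3. The transcript isn't yielding enough working protein. A tag, missing UTRs or the wrong splice form can all do this, so try an untagged or genomic version.
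4. Something else is slowing growth. Induce the same construct in wild type to check for toxicity, and test an independent triple knockout for unrelated damage from transformation.
5. The proteins really do differ. This becomes likely if rescue plateaus below normal while expression keeps rising.

The quickest informative comparison, if you have it, is the double mutant that retains only this gene at its native locus. If that grows normally, the gene can do the job alone and your construct or line is at fault. If it is also small, either dose or specialisation remains possible.

The decisive test is to express each of the three coding sequences in the triple knockout from the same promoter, ideally that of the most highly expressed paralogue, at the same locus. Use the same small tag and about three lines each. If another paralogue or a combination rescues better at matched total protein, you have good evidence for a functional difference.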